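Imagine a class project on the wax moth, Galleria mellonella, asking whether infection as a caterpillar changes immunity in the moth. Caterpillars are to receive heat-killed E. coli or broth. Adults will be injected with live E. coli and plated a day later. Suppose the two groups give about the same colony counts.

Each count reflects the challenge dose, bacterial growth and the moth's defenses, including any lasting response to the larval injection.

1. Do equal counts show that larval infection has no effect? No. In Anopheles gambiae, heat-killed E. coli barely changes adult loads, yet live E. coli lowers them by around 60–80%.

2. Must moths behave likewise? No, the failure is known in that mosquito and may not extend to them.

3. What should the class do? Divide one cohort among live culture, that culture heated, and broth. Treat the heated group as a comparison, and answer the question from live versus broth.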